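You might think that a higher score threshold simply cleans up microarray calls of inherited DNA gains and losses. But the score rewards length as well as strength, so short real variants disappear while long, shallow artifacts survive. Whenever admission depends on something that certain true cases have little of, those cases bear the losses.

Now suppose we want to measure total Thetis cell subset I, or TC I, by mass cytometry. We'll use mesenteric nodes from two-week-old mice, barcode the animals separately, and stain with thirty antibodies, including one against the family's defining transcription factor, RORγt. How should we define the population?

Requiring the family marker is tempting, but it would penalise the weakest expressers as the score penalises short variants. TC I happen to have the least RORγt of the four subsets. A reporter gate misses 40–50% in these nodes, and fate mapping leaves most of those unlabelled. I'd suspect an undercount with our antibody too.

So define TC I regardless of RORγt. Take live CD45+ singlets that are lineage-negative, CXCR6−, MHCII-high and NCAM1+, and count them all. Because we're changing instruments, run part of the sample by fluorescence cytometry with the same gate. The two frequencies should agree.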